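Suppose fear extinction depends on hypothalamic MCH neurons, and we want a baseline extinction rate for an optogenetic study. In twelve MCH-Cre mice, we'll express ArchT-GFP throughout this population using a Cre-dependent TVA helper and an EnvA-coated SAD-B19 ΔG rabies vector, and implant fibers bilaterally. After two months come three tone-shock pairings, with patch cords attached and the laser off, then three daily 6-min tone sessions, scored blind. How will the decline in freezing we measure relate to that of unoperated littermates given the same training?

With the laser off, the comparison rests on whether everything you have put into these mice leaves the MCH neurons working. ArchT needs light to pump protons, and although heavy expression of a membrane protein can stress cells, that alone is unlikely to disable most of the population. TVA and GFP should likewise have little effect. Fibers and patch cords cause local injury and some restraint, but two months of recovery and tether habituation should keep their influence modest.

The rabies vector is the larger problem. Deleting G prevents onward spread, and the EnvA coat restricts entry to TVA-expressing cells, but neither stops replication inside those cells. First-generation SAD-B19 ΔG retains its polymerase, produces viral proteins abundantly and disrupts host cell function. Its useful window is roughly one to two weeks, after which infected neurons deteriorate and many die. Your two-month wait is far beyond that. A few lost cells might be tolerated, but you are targeting the whole population, so I would expect a substantial MCH lesion before conditioning, with survivors that may be abnormal. Healthy-looking GFP-positive cells would not exclude this, because dead cells disappear from the count.

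Given that extinction depends on these neurons, your operated mice should show a slower, smaller decline in freezing than unoperated littermates, with more freezing remaining on day three even though the laser was never on. The size of the deficit will depend on coverage and compensation, but it will not be a normal baseline, and it could mask any later effect of illumination. Use a Cre-dependent AAV to express ArchT, allow about three to four weeks, and include implanted, tethered fluorophore-only controls. If any mice have already received rabies, count MCH-immunoreactive neurons against littermates before interpreting their behavior.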